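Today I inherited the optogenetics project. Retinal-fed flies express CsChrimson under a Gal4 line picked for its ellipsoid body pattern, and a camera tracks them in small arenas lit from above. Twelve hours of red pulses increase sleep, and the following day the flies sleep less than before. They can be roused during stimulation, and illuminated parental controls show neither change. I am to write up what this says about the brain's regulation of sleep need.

The usual approach is to compare with the parents and call the later decrease a rebound, but that assumes one set of cells explains both phases. Red light reaches the ventral nerve cord too. Any labelled neurons there could cause the decrease while brain neurons cause the sleep, and neither video nor rousing would expose that.

I will rerun with and without tsh-Gal80, including parental controls for both backgrounds and keeping sex, retinal and lighting unchanged. Matched GFP imaging must show an unlabelled cord and preserved brain targets. If those targets express tsh, I need another approach.

For stimulation and a full recovery day separately, I will take the experimental change from baseline minus the control change, and test whether Gal80 shifts it.

Comparable induction without the decrease would mean that the decrease needs tsh-expressing cells, so I would not write "rebound". If both persist, homeostasis stays possible. If both disappear, I cannot credit the brain target alone. The limited evidence for this split comes from heat activation, so I need to test it in our arenas.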